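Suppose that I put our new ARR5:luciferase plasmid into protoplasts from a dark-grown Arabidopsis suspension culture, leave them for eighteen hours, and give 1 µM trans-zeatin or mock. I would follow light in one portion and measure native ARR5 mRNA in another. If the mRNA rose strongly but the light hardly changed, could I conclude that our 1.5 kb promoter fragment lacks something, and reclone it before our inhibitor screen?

Best answer: You would be comparing two readouts with different memories. A short-lived molecule reflects what a cell is doing now, whereas one that builds up also reflects the preceding hours. The second can look almost unchanged while the first responds sharply.

Your mRNA would show that the cells sense cytokinin, but it would not show that a sound reporter must respond. In these protoplasts, endogenous transcripts remain inducible after a night's rest, while the luminescence response largely disappears, probably beneath luciferase made in the meantime. A perfectly good plasmid could give your result, and you might spend weeks replacing it.

Retest the same construct, starting the live readings about six hours after transfection. Don't condemn it for a small rise then either, since hormone may add under ten percent to the integrated signal from reporter alone. The endogenous B-type response regulators appear to be in short supply, so co-express ARR2.

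Transfect 200,000 cells with 3 µg reporter, with and without 1 µg ARR2 plasmid, keeping total DNA equal. Add 200 µM luciferin at hour six and zeatin or mock at hour seven, and read until hour seventeen. With a working promoter, ARR2 should enlarge the zeatin-minus-mock area severalfold or more. If it does, use those conditions for your screen.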